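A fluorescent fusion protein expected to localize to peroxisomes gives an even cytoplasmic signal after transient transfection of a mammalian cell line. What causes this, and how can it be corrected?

Most often the targeting signal is masked, or overexpression has saturated import.

1. Check the tag position. A PTS1 must be at the extreme C-terminus, so put the fluorophore at the N-terminus. PTS2 proteins need the opposite arrangement.
2. Look at the dimmest cells. If they show spots, use five to ten times less DNA and image at 48 hours.
3. Sequence the plasmid and blot for the tag. Correct any frameshift or premature stop, and change the linker if the fluorophore is being cleaved off.
4. Stain for PMP70 and catalase. Diffuse catalase suggests defective import, so change cell line. For a PTS2 protein, check peroxisomal thiolase too, since cells lacking the PTS2 receptor PEX7, such as the IHH hepatocyte line, still import catalase.

The quickest test is to cotransfect a proven marker with the same type of targeting signal in another colour. If it forms spots while yours stays diffuse even in dim cells, the problem is your construct.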